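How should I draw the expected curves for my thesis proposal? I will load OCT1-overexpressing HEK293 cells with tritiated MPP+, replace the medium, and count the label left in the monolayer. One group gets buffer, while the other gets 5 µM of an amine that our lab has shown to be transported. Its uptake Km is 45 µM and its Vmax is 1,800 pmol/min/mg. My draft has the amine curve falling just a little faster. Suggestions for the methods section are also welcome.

Your amine curve could belong well above the buffer curve. A second OCT1 substrate can slow efflux and leave about twice as much probe by two minutes, even far below its Km. Your draft presumably scales trans-stimulation by 10% external occupancy, but uptake constants cannot predict interactions on the cytoplasmic side.

Start by working out how much amine gets in. Vmax × S/(Km + S) gives 180 pmol/min/mg. Over one minute, assuming 6 µL of cell water per mg, that amounts to as much as 30 µM. Interference from this internal pool is a plausible but unproven mechanism.

To choose a provisional direction, measure uptake using 2 µM MPP+ with 20 µM amine, then swap probe and partner, as the effects need not match. Use percent inhibition = 100 × [1 − (treated − empty vector)/(untreated − empty vector)]. Don't force the answers between 0 and 100. Consistently negative numbers indicate enhanced accumulation and favour drawing the amine curve on top, while numbers beyond 100 may signal faster efflux. Check enhancement across approximately 0.3 to 50 µM of both compounds.

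The deciding experiment is efflux itself, and you need it even if uptake is uninhibited. After 60 minutes of loading and two washes, add buffer or amine. Count the remaining label at 2, 5 and 10 minutes and present amine-to-buffer ratios.

Include a starting sample and another at about 30 seconds, or you may miss most of the separation. From equal loads, a ratio of two requires that controls have lost half or more. Plot ln(ratio) against time. Single exponentials give a line of slope k_buffer − k_treated, so an early plateau calls for another model.

Finish with empty-vector washouts and a measurement of intracellular amine. Should you later screen by counterflow, retest negatives by direct uptake to catch substrates that impede export.

Label the doubling as tentative, since its generality is unknown. Your pair might trans-stimulate or not interact, and effects should fade with low expression or mostly passive movement.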